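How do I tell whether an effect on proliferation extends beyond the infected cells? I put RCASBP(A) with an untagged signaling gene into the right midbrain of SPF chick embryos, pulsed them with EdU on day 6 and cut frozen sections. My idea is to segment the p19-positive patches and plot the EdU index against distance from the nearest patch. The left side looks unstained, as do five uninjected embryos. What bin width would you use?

Fix the patch map before choosing bins, because every distance depends on it. The p19 antibody detects Gag, and SPF embryos commonly express Gag from inherited proviruses, in anything from broad areas to tiny clone-like columns. False patches make distant cells look like neighbors of an infection and can flatten your curve.

Expression varies between flockmates and between places in one embryo, so neither your five controls nor the left side rules this out. Staining p27 will not help because it is co-expressed, and genomic PCR for p27 is positive in nearly all embryos.

1. Map the gp85 envelope protein. Your vector is subgroup A, whereas the endogenous loci are E. This approach would fail with a subgroup E vector.
2. Incubate paraformaldehyde-fixed cryosections with chicken anti-A antiserum overnight at 4°C, starting at 1:5000, and detect it with fluorescent anti-chicken IgY.
3. Titrate on known infected and uninjected tissue, since support for this antiserum is limited to unpublished experience. Run a secondary-only control to reveal the embryo's own IgY.
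4. Look for a specificity control by staining about every fifth midbrain section of uninjected embryos for Gag. If a fraction p is positive, n embryos miss it with probability (1−p)^n, so eight is reasonable when p is a third. Any Gag patches you find should be envelope-negative.
5. If no suitable antiserum is available, hybridize with a probe against the A-specific regions of gp85.
6. Segment the envelope-positive patches, and check transgene expression separately, because envelope does not prove it.
7. Measure distances from patches that express the transgene, checking neighboring sections for closer ones. Start with bins a few cell diameters wide, and compare per-embryo curves with empty-vector controls mapped identically.

For future constructs, a tag or fluorescent reporter simplifies this, provided the insert stays below about 2.5 kb.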